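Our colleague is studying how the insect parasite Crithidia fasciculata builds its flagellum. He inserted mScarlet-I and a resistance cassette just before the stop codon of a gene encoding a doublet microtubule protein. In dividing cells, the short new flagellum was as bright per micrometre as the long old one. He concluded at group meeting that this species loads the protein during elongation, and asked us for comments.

The images establish that his fusion can enter an elongating flagellum. Extending that claim to the native protein takes another experiment. In the related Trypanosoma brucei, proteins that otherwise favour the old flagellum can lose that bias when tagged at the C terminus, although they remain axonemal. Such tagging displaces the regulatory 3′ UTR and may upset protein contacts, either of which could explain the change.

We suggest placing mScarlet-I at the N terminus in a separate line, with the gene's own 3′ UTR untouched. For each line, he should measure background-corrected signal per micrometre, divide new by old within each cell, and graph the result against the new flagellum's length. Values around one from both ends would back his conclusion. Low values from the N-terminal line alone would suggest hidden late loading, which he should test by immunostaining unmodified cells.

The precedent covers only two proteins in one complex, and one of them keeps its mature-flagellum preference with a C-terminal tag in Leishmania mexicana. Whether Crithidia is affected has to be checked directly.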